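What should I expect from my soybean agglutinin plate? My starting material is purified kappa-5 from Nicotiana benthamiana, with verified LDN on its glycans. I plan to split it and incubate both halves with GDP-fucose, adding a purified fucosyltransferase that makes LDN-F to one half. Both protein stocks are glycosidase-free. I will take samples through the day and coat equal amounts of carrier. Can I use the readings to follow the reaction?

Soybean agglutinin needs exposed GalNAc to bind these glycans, and it loses that binding when LDN becomes LDN-F. If your enzyme is active, expect the treated samples to give progressively weaker signals while the untreated half stays steady.

A falling signal is harder to interpret when the glycans are built inside the leaf. There, co-expressing a fucosyltransferase construct can eliminate binding while producing only limited LDN-F, along with plenty of fucosylated terminal GlcNAc. The lectin responds to absent GalNAc just as it does to masked GalNAc, so each new combination needs mass spectrometry with glycosidase digestion.

Although your carrier comes from a plant, your fucosylation takes place in a tube. The LDN is already assembled, the enzyme is purified, and there is no glycosidase to take GalNAc off. With the same amount of carrier in each well, fucosylation is the explanation for a decline.

Coat at 10 µg/mL, probe with 5 µg/mL lectin, and compare each time point with its untreated partner. Go ahead and read the loss of signal as fucosylation.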